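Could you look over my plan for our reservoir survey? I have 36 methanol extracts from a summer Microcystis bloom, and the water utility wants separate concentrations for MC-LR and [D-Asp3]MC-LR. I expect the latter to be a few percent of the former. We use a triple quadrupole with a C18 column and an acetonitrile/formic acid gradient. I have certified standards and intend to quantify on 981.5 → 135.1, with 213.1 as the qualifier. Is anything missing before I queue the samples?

Change the transitions first. MC-LR can be accompanied by dmAdda variants, which lack an Adda backbone methyl and are isomers of your analyte. Some coelute with it on C18 and give both 135.1 and 213.1, so an inflated result can pass retention and ion-ratio checks. Assuming equal response, variants at 1% of MC-LR would add a third to an analyte at 3%. Their typical abundance is uncertain, so check your own extracts.

Quantify on 981.5 → 539.3 and qualify on 375.2, because together these locate the missing methyl. Add 599.4 for confirmation. From the same precursor, record the counterparts shifted by 14 Da: 553.3, 361.2 and 585.3. Coincident peaks on these under your analyte indicate dmAdda variants.

Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes approximately with MC-LR. Validate the new transitions and establish quantitation limits on them, since they are weaker.

Finally, calculate reservoir concentrations separately from 539.3, 375.2 and 135.1. The first two should agree, while a higher third value suggests hidden isomers.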